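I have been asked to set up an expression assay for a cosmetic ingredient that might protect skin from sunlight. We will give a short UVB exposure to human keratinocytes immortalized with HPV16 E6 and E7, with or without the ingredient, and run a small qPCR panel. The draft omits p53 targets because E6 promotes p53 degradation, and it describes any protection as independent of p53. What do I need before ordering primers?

I should put CDKN1A, MDM2 and GDF15 on the panel and measure their response to UVB before I describe anything as independent of p53. Knowing which viral protein a line carries is not enough to predict these transcripts. Mouse fibroblasts expressing SV40 large T, which also inhibits p53, still induce Cdkn1a and the wider target set after TRF2 deletion.

I cannot carry that outcome over to my assay. I have human cells, different oncoproteins and a brief exposure, so I will make no prediction in either direction.

The pilot needs irradiated and sham-treated cultures without the ingredient. I will confirm the damage by staining for pyrimidine dimers, collect RNA while the lesions remain, and measure the three genes in triplicate.

If they rise together, I cannot treat the line as p53-null or blame a missing effect of the ingredient on a silenced pathway. If they do not, our questions about the p53 response go to primary keratinocytes. I will order the three extra primer pairs and book the pilot ahead of the ingredient testing.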